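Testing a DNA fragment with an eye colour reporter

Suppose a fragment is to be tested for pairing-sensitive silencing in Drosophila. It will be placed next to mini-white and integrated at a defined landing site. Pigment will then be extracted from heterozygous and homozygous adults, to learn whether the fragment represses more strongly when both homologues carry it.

First establish what two copies give without the fragment. At some sites, a split mini-white assembled by ΦC31 integration yields several times to about ten times more pigment in homozygotes than in heterozygotes. A fragment can remove much of that excess and still leave the homozygotes darker. Expecting a doubling, or looking only for paler homozygotes, may then miss it.

Integrate the empty reporter at every site used, since the excess does not occur everywhere. For each genotype, extract 30 to 50 heads from five-day-old adults of one sex, in replicate, and subtract background. Calculate:

Score = (test heterozygote / test homozygote) ÷ (empty heterozygote / empty homozygote)

A score near 1 indicates little or no pairing-sensitive silencing, and higher scores are read as evidence of it. If the control rose sixfold and the test line twofold, the score would be 3. This alone would not prove a role for pairing, because pigment might rise nonlinearly with expression.

Since changes in heterozygotes also move the score, present it alongside all four pigment values.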